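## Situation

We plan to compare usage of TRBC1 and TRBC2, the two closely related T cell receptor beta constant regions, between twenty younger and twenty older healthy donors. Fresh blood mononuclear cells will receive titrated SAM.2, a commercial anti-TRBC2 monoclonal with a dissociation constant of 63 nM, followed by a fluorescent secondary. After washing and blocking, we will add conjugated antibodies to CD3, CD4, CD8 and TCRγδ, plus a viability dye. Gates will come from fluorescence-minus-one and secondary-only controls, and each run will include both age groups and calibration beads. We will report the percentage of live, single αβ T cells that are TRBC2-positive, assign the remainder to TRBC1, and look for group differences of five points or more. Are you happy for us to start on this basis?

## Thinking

The step I keep returning to is the subtraction. Each αβ T cell generally displays one constant region or the other, so the biology allows it, but it also requires every TRBC2 cell to remain visibly stained at acquisition. Nothing in the panel measures that.

Suppose some don't. With a typical association rate of a hundred thousand per molar per second, 63 nM implies that a single binding arm lets go with a half-life of around two minutes. That is only an estimate, but your antibody faces washing, secondary staining, blocking and another incubation. Cells with fewer receptors could slip below the gate and be recorded as TRBC1, although some labs find an undercount with SAM.2 and others do not.

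Against that, binding through both arms and crosslinking by the secondary can hold an antibody far longer, so the staining may well be adequate. Yet that rescue depends on receptor density. From general immunology, older donors tend to have more highly differentiated memory cells, which can carry less surface receptor. The loss could therefore track age. If the true TRBC2 share were sixty percent, missing an extra tenth of those cells in one group would create a six-point difference.

Would your controls catch it? Titration finds the best available staining without showing that it is complete. Fluorescence-minus-one and secondary-only tubes define background, and beads check the instrument. Mixing ages within runs deals with batch effects, but cannot remove a bias belonging to the cells. I am less worried about dead cells, γδ cells or the secondary capturing later antibodies, since your gating and blocking address those.

I cannot say that the artefact will occur, but I am confident this design could not distinguish it from your intended finding. So I would not start quite yet. Add a directly conjugated anti-TRBC1 antibody, such as JOVI-1, after the block, and try the full procedure on a few donors of each age. Proceed once double-negative and double-positive cells together sit well below five percent in both groups, and keep both stains throughout so that TRBC1 cells are counted directly.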